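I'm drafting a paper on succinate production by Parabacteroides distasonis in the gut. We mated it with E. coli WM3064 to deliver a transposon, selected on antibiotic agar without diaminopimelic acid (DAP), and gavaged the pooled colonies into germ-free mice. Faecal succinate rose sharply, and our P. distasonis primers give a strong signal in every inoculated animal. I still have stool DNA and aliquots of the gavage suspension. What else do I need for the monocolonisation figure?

You need to look for WM3064. Donors can survive that selection, E. coli also makes succinate, and your primers would miss it. Plate the gavage suspension aerobically with and without DAP. Whatever the outcome, shotgun-profile the stool DNA or run E. coli qPCR, including germ-free, blank and donor-spiked controls. Confirm hits by donor-specific markers and culture. Claim monocolonisation, with a detection limit, only if Parabacteroides alone appears. If the donor turns up, report both loads and repeat the succinate measurement using a verified donor-free inoculum before crediting Parabacteroides.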